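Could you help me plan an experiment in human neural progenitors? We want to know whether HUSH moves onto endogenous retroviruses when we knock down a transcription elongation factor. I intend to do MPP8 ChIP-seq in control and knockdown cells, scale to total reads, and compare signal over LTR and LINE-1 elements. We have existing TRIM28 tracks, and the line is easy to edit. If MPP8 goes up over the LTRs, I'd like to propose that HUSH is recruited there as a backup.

The standard approach treats more MPP8 as more HUSH, but MPP8 is a shared subunit and ChIP cannot tell which complex carries it. In mouse embryonic stem cells lacking WDR82, MPP8 signal scaled to total reads rises at HUSH-bound IAPEz LTR elements while binding of TASOR, a defining subunit, falls. MPP8 alone suggests recruitment where HUSH is leaving. That finding comes from one perturbation in one line and may not carry over to human progenitors, so your claim needs its own TASOR measurement.

1. Tag endogenous TASOR, which avoids its problematic antibodies.

2. Profile TASOR and MPP8 in both control and knockdown cells, with inputs. This matters most, because TASOR in controls alone identifies targets without showing what happens to them. The misleading mouse elements are genuine targets.

3. Define HUSH targets as sites with both subunits in control cells. Don't substitute H3K9me3, which in the mouse cells is missing from most TASOR peaks and present at many MPP8-only sites.

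4. Analyse LINE-1 and LTR elements separately, since opposing changes can cancel in a pooled average.

5. Overlay your TRIM28 tracks to flag sites where MPP8 is suspect. The overlap cannot tell you how much HUSH is there.

6. Describe any MPP8 increase as relative unless you calibrate, for example with a spike-in. Scaling to total reads can turn losses elsewhere into an apparent gain.

7. Check a few HUSH-bound LTRs by ChIP-qPCR for both proteins on the same chromatin. Use locus-specific primers and compare knockdown with control as percent input. If TASOR falls while MPP8 holds or rises, MPP8 is misreporting HUSH at those loci.

Until you have TASOR data, report the MPP8 signal and leave HUSH occupancy at LTRs and TRIM28-bound sites open. Propose recruitment only for elements where TASOR itself increases.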